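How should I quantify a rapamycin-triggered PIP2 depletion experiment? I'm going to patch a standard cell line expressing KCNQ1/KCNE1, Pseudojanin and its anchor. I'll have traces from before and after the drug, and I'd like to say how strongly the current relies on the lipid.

Start by comparing cells that have never seen rapamycin. In HEK293 and CHO cells, those constructs wipe out most of this current before induction, which before-and-after ratios cannot reveal. Labs and channels give different results, so check yours.

Run phosphatase-dead controls with anchor, matching DNA dose and expression time. Pick cells by fluorescence, keeping even those with barely any current, and compare current divided by capacitance at a fixed time after break-in.

If densities match, use ratios against time-matched dead controls. If active cells are lower, report that and treat ratios as covering only the leftover current.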